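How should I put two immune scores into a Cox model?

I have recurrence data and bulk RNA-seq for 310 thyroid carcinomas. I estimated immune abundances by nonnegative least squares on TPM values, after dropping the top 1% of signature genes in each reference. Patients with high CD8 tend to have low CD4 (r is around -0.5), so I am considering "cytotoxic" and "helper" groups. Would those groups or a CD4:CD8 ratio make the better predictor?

Best answer: Check the scores before modeling them, because the fit may have created your groups. A gene can be moderate in the references, survive your filter, and still be enormous in tumors. Squaring its residual lets it push shared T cell signal toward one subset at the other's expense.

Since your r is at or below -0.3, find the highest-TPM signature gene in each tumor. Pool those genes, take the entire pool out of all tumors and the reference matrix, and estimate again. Keep doing this with the remaining genes until r is above -0.3. If it never gets there, or you lose the markers separating the subsets, model total T cells.

Otherwise, enter the refitted scores as separate continuous covariates. Skip the ratio, since the coefficients are not comparable between cell types.

Report the discarded genes and the starting and final correlations. Your stopping rule chose the final one, so it proves nothing. The cutoff is a rule of thumb without demonstrated gains against cell counts, so stain some sections if possible. An inverse relationship confirmed that way should be kept.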